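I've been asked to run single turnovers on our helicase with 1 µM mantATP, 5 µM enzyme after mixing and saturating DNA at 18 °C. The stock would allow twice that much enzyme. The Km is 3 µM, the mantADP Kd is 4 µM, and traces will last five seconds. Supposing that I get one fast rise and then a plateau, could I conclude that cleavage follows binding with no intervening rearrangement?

I'd be treating a steady total as proof that none of its parts moved. But opposing changes also give a steady total. I'm reminded of worm scavenger cells, which collect secreted fluorescent peptide yet can stay equally bright while stimulated neurons lose theirs, probably because background secretion and degradation obscure the addition.

My addition would be brightening on rearrangement, and my loss would be mantADP returning to solution. Only about 5/(5 + 4), or 56%, would stay bound. If cleavage and release quickly follow the rearrangement, rise and fall would share a rate and might cancel. So I couldn't exclude the step. Nor would a plateau prove masking, since mant might simply not sense the movement.

I'll go up to 10 µM enzyme and screen other analogs' diphosphates for a Kd around 1 µM or less, to retain over 90%. The triphosphate must still bind quickly and be cleaved. If a slow rise appears at the quench-flow cleavage rate, I'll need ATPγS with the same label to order the events. Persistence of the rise, with hydrolysis verified as negligible over five seconds, would support a rearrangement before cleavage.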